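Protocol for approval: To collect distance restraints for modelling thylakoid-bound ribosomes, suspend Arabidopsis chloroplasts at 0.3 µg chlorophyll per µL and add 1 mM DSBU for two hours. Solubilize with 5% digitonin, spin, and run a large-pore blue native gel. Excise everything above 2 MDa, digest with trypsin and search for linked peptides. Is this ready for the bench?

Comments: The extraction is one designed for untreated material, yet it follows a chemical stabilisation. Stabilised structures can resist being dissolved, so the very molecules that carry the information may be left behind.

Digitonin extracts DSBU-treated chloroplasts poorly, probably because the thylakoids become interlocked. You would obtain few restraints, might blame insufficient linking, and would worsen recovery by raising the dose. Nor does dodecyl maltoside bring out much above 2 MDa. Revise the draft to extract with SDS and rely on the cross-links to keep assemblies joined, but check in a pilot lane where the ribosomal proteins run before fixing the 2 MDa cut, since ribosomes are built on RNA and protein links alone may not keep them whole.

1. Keep 1 mM DSBU, and add a control without it.
2. Mix with an equal volume of buffered 2% SDS, wait 20 minutes at room temperature, and spin for two minutes at 20,000 × g.
3. Load 20 µg chlorophyll without Coomassie, and run with 0.1% SDS replacing the dye in the cathode buffer.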